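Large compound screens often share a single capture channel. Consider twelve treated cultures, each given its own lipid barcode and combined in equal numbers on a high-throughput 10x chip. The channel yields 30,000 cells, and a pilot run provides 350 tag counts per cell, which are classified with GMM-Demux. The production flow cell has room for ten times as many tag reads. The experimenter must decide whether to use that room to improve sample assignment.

Surplus reads can cost cells. Beyond an optimum, GMM-Demux and HTODemux tend to mistake more singlets for doublets. Above roughly 100 counts, use demux_tags or deMULTIplex2, reserving extra sequencing for noisy libraries.

First predict the visible doublet fraction from loading. At 0.4% per 1,000 cells, this chip gives 12% in total, and 11/12 of those mix samples, giving 11%. Investigate shortfalls and unassigned cells too: hashSolo and relaxed hashedDrops can admit doublets, while default hashedDrops can reject good cells. No universal optimum is established, so locate yours by downsampling.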